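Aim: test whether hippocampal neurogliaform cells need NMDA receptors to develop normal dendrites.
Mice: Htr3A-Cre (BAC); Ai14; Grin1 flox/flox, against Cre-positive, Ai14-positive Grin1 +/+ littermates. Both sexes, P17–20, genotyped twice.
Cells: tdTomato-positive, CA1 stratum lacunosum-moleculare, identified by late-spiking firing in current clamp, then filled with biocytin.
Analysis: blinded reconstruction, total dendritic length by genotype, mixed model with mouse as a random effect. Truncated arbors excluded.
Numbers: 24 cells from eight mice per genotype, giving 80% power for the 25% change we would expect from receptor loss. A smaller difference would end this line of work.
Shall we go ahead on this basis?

A clear difference in dendritic length would have few rival explanations. Both groups carry the BAC and the reporter, so neither Cre expression nor the insertion site distinguishes them. Littermates, blinding and the mouse random effect cover background, tracing bias and clustering. Selecting late-spiking cells and excluding truncated arbors could shift the size of an effect, but a substantial difference would still implicate Grin1 in the targeted lineage.

Similar lengths in the two groups would be harder to read, and that is the outcome that would end the project. It could mean that dendrites develop normally without NMDA receptors. It could equally mean that the sampled cells still had them. Ai14 recombines very readily and needs only one event to turn a cell red, whereas receptor loss requires excision of both Grin1 alleles followed by turnover of existing protein. Weak or late expression from the BAC could therefore give bright cells that kept their receptors through much of dendritic growth. Genotyping twice establishes which alleles were inherited, and late spiking establishes cell type, but neither shows receptor loss. Even partial escape matters: if half the cells were spared, a true 25% change would appear as about 12%, and the work would be abandoned wrongly.

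This is a risk rather than a known defect of the cross, but the existing rig can test it. Before collecting the main series, record evoked NMDA currents at +40 mV with AMPA and GABA receptors blocked, in red lacunosum-moleculare cells from a few mice of each genotype. Do this at about the end of the first postnatal week, since absence at P17 would not show absence while the arbor was growing. If currents are robust in controls and absent from nearly all mutant cells that have clear AMPA responses beforehand, proceed as designed. If many mutant cells retain them, move to an earlier or stronger deletion first.

Go ahead only once that recording confirms the loss, and end the line of work only if the confidence interval, rather than the point estimate, excludes a 25% change.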